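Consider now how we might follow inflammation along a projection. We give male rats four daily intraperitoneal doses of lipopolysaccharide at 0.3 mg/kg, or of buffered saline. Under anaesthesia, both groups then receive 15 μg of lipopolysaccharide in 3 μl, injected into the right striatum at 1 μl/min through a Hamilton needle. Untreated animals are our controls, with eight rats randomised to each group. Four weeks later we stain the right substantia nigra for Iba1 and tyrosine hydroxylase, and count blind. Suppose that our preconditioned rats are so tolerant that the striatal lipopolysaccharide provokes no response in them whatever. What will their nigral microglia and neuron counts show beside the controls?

We should find them much like the controls, with ramified Iba1-positive microglia in similar numbers and no appreciable loss of tyrosine hydroxylase-positive neurons. Since our controls had no surgery, we might ask whether the needle and fluid alone could leave a difference. To do so, they would have to destroy a sizeable share of the dopaminergic terminals or inflame tissue several millimetres away. A single track and 3 μl delivered slowly injure only a small part of the striatum, and by four weeks that reaction has largely settled to a local scar. The mild systemic doses are also long past. We therefore expect nigral microgliosis and neuron loss to be confined to the saline-pretreated group.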